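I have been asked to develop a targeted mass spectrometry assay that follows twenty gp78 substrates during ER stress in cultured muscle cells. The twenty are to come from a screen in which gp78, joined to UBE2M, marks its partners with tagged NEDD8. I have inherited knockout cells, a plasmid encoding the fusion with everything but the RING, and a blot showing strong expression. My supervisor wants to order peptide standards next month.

Those standards will be wasted if my list is mostly background, and all I know so far is that the fusion gets made. Does it transfer anything? Keeping gp78's membrane helices feels safe, but such a fusion can express well and barely label.

So my first job is cloning. I'll fuse UBE2M to the CUE domain alone and to the stretch from CUE through G2BR. My instinct would be to discard these pieces, since they bind ubiquitin and an E2, yet they can suffice to label a substrate sitting in the membrane.

I'll run both beside the inherited plasmid in the knockout cells with tagged NEDD8. I need to see two things above the unfused gp78 baseline: more total conjugates and modification of the known substrate FAF2. Only fusions showing both go into the screen. Support for this design is narrow, so my own blots get the last word.

CUE could also pick up other ligases' targets. I'll include free UBE2M and a binding-defective fragment, then confirm binding and ubiquitination with intact gp78 before ordering peptides.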